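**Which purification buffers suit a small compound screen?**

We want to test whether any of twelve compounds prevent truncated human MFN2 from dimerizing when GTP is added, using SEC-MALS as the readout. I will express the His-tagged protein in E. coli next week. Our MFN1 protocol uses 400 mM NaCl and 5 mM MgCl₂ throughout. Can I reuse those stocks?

**Best answer:** Make magnesium-free buffers instead, with 1 M NaCl for lysis and Ni-NTA and 800 mM NaCl for overnight dialysis. Introduce 5 mM MgCl₂ and 150 mM KCl only during the final gel filtration.

With your MFN1 stocks, MFN2 would arrive loaded with E. coli nucleotide and mostly dimerized already, so a compound that blocks assembly could look inactive. Before screening, verify that your untreated protein is monomeric by SEC-MALS. Also confirm by HPLC that a denatured sample contains no GDP or GTP, because size cannot reveal an empty site.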